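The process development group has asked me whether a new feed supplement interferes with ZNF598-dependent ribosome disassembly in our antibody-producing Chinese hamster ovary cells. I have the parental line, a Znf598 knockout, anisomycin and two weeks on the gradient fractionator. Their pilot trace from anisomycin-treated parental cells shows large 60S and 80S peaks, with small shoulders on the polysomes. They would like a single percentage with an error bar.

I first need to decide which signal depends on ZNF598. The shoulders are probably halfmers, which look like natural leftovers of splitting. However, anisomycin produces them in human knockout cells too. If they stayed constant and made up half my score, a complete block would read as 50%. Normalising them to the knockout would mean dividing by almost nothing, so I will report them separately.

What ZNF598 loss suppresses is the shift from polysomes into both 60S and 80S. I must include 80S, even though a simple splitting model predicts only free subunits.

1. I will run an anisomycin time course, starting near 500 nM, to find where parental and knockout cells differ most.
2. I will profile both lines with vehicle or supplement, each with and without anisomycin, in three independent cultures.
3. I will integrate polysomes, 60S and 80S as fractions of total ribosomal absorbance, separating the shoulders by one fixed rule.
4. For each region, I will calculate Δ as the anisomycin fraction minus its matched unstressed fraction.
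5. Percentage inhibition will be 100 × (Δvehicle − Δsupplement)/(Δvehicle − Δknockout), using the measured response of the vehicle-treated knockout.
6. I will average the regions whose control separation clearly exceeds replicate noise. They should agree, and because they describe one redistribution, my error bar must come from the independent cultures.

A feed could easily alter translation, and reduced ribosome loading could mimic inhibition. If the unstressed profiles shift, I will assess elongation by harringtonine runoff with puromycin labelling, since the polysome-to-monosome ratio cannot establish speed. A ZNF598-dependent effect of the supplement should also disappear in the knockout.

This score is a proposal based on one human neuroblastoma line. Before trusting it in hamster cells, I need to see my stressed knockout keep higher polysomes, lower 60S and lower 80S than the stressed parent.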